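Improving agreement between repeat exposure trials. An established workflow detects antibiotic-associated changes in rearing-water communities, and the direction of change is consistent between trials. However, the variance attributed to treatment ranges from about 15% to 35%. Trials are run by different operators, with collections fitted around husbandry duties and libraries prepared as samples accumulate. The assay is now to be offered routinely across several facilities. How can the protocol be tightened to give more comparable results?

I would first standardise when water is collected, because feeding, cleaning and water changes can shift communities within hours. The day matters too: at low doses the shift can take two weeks to become clear and may fade within a week of washout. Library batching is the next likely contributor.

1. Sample on fixed exposure days, including the last before washout, before feeding and husbandry, at a set interval after dosing. Alternate between treatments.
2. Fix the depth, volume and filter, for example 500 mL from mid-water onto 0.22 µm PES. Filter within an hour and freeze at −80 °C.
3. Process complete trials together, balancing treatments and dates across plates, ideally in one laboratory. Fix the kit, DNA input and cycle number.
4. Include blanks, a mock community and aliquots of one pooled rearing-water reference in every batch.
5. Match biomass, feed ration, water exchange and acclimation, use at least six tanks per treatment, and measure antibiotic concentrations.
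6. Lock the pipeline, distance metric and model. Since R² depends on background variation and design, also report baseline-adjusted effects with tank-level confidence intervals.

To locate the main source quickly, check whether the weaker trials were sampled earlier in exposure or after dosing stopped. Then resequence archived extracts from your 15% and 35% trials together. If the gap closes, library processing is responsible. Otherwise, have operators collect and extract from the same tanks side by side.

Before launch, send blinded replicate filters to each facility and set acceptance limits. Some biological variation will remain, so always report against concurrent controls.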